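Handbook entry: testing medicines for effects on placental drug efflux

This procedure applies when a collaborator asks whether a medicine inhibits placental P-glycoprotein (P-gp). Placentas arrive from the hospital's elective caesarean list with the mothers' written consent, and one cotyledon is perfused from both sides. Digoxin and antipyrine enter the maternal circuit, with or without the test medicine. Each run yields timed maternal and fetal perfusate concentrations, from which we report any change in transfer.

1. Confirm the species, because anatomy governs probe choice. In mice, digoxin appears to evade P-gp through gap junctions joining two syncytial layers, making paclitaxel preferable. Our tissue is human and has one syncytial layer, with P-gp facing maternal blood. That detour is absent, so keep digoxin.

2. Check fetal volume loss and antipyrine transfer against the usual acceptance limits. Leaks or poorly overlapping circulations distort the result.

3. Hold flow rates and perfusate albumin constant across conditions, so that neither delivery nor binding explains a difference.

4. Divide digoxin's maternal-to-fetal clearance by antipyrine's once transfer is stable. This adjusts for variation in the perfused exchange area.

5. Compare that index with and without the medicine, within the same cotyledon where practical, since donors vary. An increase is consistent with P-gp inhibition.

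6. Run a known inhibitor to establish the available response. Term human placenta carries relatively little P-gp, so changes may be modest, and effect sizes from mice are no guide.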